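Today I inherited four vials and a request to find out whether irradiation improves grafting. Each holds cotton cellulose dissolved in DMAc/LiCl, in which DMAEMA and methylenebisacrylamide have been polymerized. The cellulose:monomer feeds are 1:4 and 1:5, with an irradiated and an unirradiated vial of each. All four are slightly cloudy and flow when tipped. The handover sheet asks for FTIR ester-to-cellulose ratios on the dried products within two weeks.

A quick precipitation would have me counting crosslinked PDMAEMA particles as graft. The cellulose would solidify around them, no wash would dissolve them, and my ratios could be ten or more times too large. If irradiation makes extra particles, I would exaggerate its benefit too, so I cannot count on the error cancelling.

Remaking the batches without crosslinker would test a different reaction. Fortunately, this microgel should be about 30 µm across, coarse enough to sediment, and my samples are still liquid. I must get it out before any water goes in.

I will start by checking the cloudiness under a dark-field microscope and reserving part of every vial untouched. Then I will add 40 mL of dry DMAc/LiCl, at about 6.6 wt% salt, to 10 mL of sample. Ten minutes at around 1,450 × g should give a pellet, which I will keep. The supernatant goes through a 10–16 µm glass frit, with further dilution and a longer spin if particles persist.

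Once the filtrate is clear, I can pour it into about 500 mL of deionized water. That precipitate, the pellet and the reserve each need about five days in water, changed every two days, followed by vacuum drying to constant mass. That makes twelve spectra.

My reported index will be I(1724 cm⁻¹)/I(897 cm⁻¹) for the soluble fraction, with microgel mass in its own column. The reserves will show the bias in each vial, which I cannot borrow from anyone else's samples. In the pellets I want to see 1724, 2769 and 2824 cm⁻¹ without 897 cm⁻¹, since lost cellulose could make the filtrates unrepresentative.

Fine gel or trapped chains might remain, so I will not claim covalent bonding. I will also process cellulose solution mixed with separately polymerized monomer and crosslinker. That blank is an unvalidated precaution, but any ester in its soluble fraction would reveal carryover. Mass percentages must wait until I have calibrated with known blends.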